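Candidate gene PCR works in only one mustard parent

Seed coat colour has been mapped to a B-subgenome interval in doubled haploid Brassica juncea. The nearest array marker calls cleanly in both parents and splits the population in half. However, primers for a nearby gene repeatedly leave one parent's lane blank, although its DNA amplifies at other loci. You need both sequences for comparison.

Pause PCR optimisation and ask whether that parent carries the B copy at all. The clean marker does not answer this, because a probe without its intended target may report the A homoeologue as an allele.

Go back to the array file as it stood before quality filtering, and view the interval in chromosome order. A loss appears as neighbouring no-calls shared by that parent and the same half of the progeny, sometimes with successful markers among them. Check whether this pattern follows seed colour.

Next, replace the ambiguous blank lane with a readable result. Choose primers matching both A and B on either side of known differences, amplify both parents, and Sanger sequence the bands. Superimposed peaks at those sites show that both copies are there. If the troublesome parent shows only A bases, suspect loss and confirm it by long-read depth before listing the affected genes.

With normal neighbours and normal depth for both copies, redesign the primers and compare alleles. Support for this diagnosis is thin and comes from oilseed rape, so rely on your own traces.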